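Why would a cell that binds chitin fail to stick to a chitin bead? If its binding protein recognises only chain ends, those ends are probably too few or too deeply buried. Partial digestion of the bead lets the cell attach, although no chitin has been added. Poor binding can therefore reflect how a material was prepared, however abundant it is.

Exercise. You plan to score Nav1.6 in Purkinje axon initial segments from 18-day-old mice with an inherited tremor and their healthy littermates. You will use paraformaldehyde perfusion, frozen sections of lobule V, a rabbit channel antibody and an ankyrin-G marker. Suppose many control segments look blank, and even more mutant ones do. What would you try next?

Solution. The antibody, like the chitin-binding cell, needs exposed sites, and the section is its bead. Nearly all healthy segments contain Nav1.6 at this age, so blank controls point to failed detection, probably from fixation masking the sites and from low signal. The mutants may just be undercounted more severely, which would make normal channel distribution look defective.

The comparison stops short of the remedy. Digestion makes new chitin ends, whereas you need to keep existing antibody sites available. For Nav1.6, glyoxal together with a better antibody can bring both genotypes to nearly 100% positive, though the benefit of glyoxal alone is unknown.

Perfuse another set of mice with PBS and then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Postfix overnight, and choose the antibody and dilution on control sections. Incubate overnight at room temperature alongside anti-Kv1.2, which reveals the pinceau surrounding each segment and spares you searching through granule layer ankyrin-G. Confirm pinceaux in both genotypes, and repeat the count before claiming any reduction.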